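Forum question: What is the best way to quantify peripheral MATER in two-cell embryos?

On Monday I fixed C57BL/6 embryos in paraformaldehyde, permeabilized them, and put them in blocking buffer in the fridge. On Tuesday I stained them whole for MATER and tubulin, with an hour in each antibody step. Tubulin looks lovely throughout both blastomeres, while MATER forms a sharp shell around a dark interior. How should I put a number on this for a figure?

Best answer: Repeat the stain without Monday night's block before you quantify anything. After paraformaldehyde fixation, lattice proteins like MATER and PADI6 can form a spurious shell simply from sitting overnight, whether in buffer or antibody. Your short primary came too late to prevent that. Tubulin is far less susceptible, so it cannot vouch for MATER.

Fix fresh embryos in 4% paraformaldehyde, wash, and permeabilize in 0.5% Triton X-100, allowing 30 minutes per treatment. Wash three times, five minutes each, in PBS containing 1% BSA and 0.5% normal serum. Immediately apply primary for an hour at room temperature, wash, do likewise with secondary, wash, and mount.

Your number is mean cortical signal divided by mean interior signal, measured in unsaturated midplane images with nuclei masked. A gentle apical gradient may be real, as lattices are denser there, but verify it in sections.

This advice rests on little data, and not every lab finds the same, so process some sibling embryos on your old schedule. A larger ratio in those implicates the delay.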